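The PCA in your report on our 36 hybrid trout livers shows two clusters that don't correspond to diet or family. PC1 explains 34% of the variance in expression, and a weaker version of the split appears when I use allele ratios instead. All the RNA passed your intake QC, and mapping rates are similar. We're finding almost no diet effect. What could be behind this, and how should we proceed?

My best bet is sex or maturation, since vitellogenesis transforms the liver transcriptome and can shift allele ratios too. I'd check in this order:

1. Colour the PCA by vitellogenin and zona pellucida gene expression, and confirm sex by sdY PCR.
2. Compare clusters with tank, sampling time and order, extraction and library batch. Do this for the ratios as well, since two alleles may respond differently to sampling conditions. Check duplication too, because low library complexity distorts allele ratios despite good RNA.
3. Inspect PC1 loadings for blood, gut or muscle markers, indicating dissection carryover.
4. Call genotypes from the reads to detect backcrosses or triploids, whose ratios centre near one third or two thirds.

Add the identified factor to your model with family, and retest diet with tanks as replicates. If nothing matches, use svaseq with diet protected. Keep both clusters, since the split may be masking a recoverable diet effect.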